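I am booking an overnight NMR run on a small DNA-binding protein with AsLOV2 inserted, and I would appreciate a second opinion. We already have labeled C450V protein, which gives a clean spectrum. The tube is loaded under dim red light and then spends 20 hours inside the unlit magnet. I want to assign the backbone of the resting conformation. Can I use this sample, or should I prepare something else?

Use the sample you have. C450V becomes an unreliable dark-state control when hours of blue light drive an accumulating cellular readout, where it can still switch tenfold or more and Q513L is the better starting point. Your run is long, but nothing excites the flavin inside the magnet, so that problem cannot arise.

Collect the assignment spectra as planned. Experience with these mutants is mixed across labs, so overlay a quick spectrum on one from dark-adapted wild type. Shifts confined mainly to the flavin pocket support the same resting fold.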